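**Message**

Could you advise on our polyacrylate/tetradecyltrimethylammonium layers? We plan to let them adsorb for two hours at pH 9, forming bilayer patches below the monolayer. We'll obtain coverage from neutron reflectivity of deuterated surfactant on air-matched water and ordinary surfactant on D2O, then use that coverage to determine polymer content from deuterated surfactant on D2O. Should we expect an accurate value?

**Reply**

Your last step takes a proportion as known for a different sample. If it is wrong, the remaining unknown compensates, often with a convincing fit. Plant virologists meet this when they assume two fluorescent tags contribute equally: any imbalance makes doubly tagged cells scarcer, and they infer too few founding genomes.

For you, assuming too many polymer-wrapped patches would tend to leave too little polymer assigned to the monolayer, and assuming too few would do the opposite.

I can't predict your direction, but two agreeing contrasts are no guarantee. In compressed polyethylene imine/dodecyl sulfate films, about 40% coverage can become undetectable in your third combination, for reasons not established. Simulate all three curves from zero coverage upward. Share the monolayer parameters, but fit patch surfactant and its attached polymer separately in each, letting them reach zero. Return to a common coverage if separating them brings no clear improvement.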